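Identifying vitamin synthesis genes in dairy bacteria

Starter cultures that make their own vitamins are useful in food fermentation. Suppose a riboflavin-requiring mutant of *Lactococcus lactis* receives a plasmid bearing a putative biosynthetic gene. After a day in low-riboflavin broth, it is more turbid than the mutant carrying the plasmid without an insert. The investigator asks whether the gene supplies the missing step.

First establish that the insert-free plasmid is harmless. A vector can provoke prophage lysis that cloning relieves, imitating rescue. This is known from one *E. coli* host–vector pair and needs testing in *Lactococcus*.

Grow both strains beside plasmid-free and inactive-insert cultures, with scarce and ample riboflavin. Read turbidity every six minutes and plot it linearly, since regrowth hides early lysis. Test supernatants from any dip for plaques on a sensitive strain. If only the empty-vector culture suffers, replace that control. Credit the gene only for outgrowing healthy controls specifically when riboflavin is scarce.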